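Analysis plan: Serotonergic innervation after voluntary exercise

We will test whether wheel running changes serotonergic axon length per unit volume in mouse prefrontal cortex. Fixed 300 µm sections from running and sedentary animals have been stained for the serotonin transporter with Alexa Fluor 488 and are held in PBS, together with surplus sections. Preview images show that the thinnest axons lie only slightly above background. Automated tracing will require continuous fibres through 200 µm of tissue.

Traced length depends on keeping faint axons visible. Iohexol dims xanthene dyes such as ours increasingly with concentration, so standard RIMS (80-88% w/v) could break traces and shorten estimates. Our default will therefore be OPTIClear, which restores the refractive index with other solutes and dims less. Each 10 mL will contain 3.2 g iohexol, 2.0 g N-methylglucamine and 2.05 mL 2,2'-thiodiethanol in water, adjusted to pH 7-8 with hydrochloric acid.

Because its benefit for these axons is unproven, surplus sections will be imaged before and after equilibration in each candidate at fixed settings. Near-surface retention will equal background-corrected intensity in medium divided by that in PBS. We will select the brightest medium permitting tracing at 200 µm after the scheduled delay.

Washed sections will receive six hours of gentle agitation at 37 °C in at least three volumes, followed by mounting in that solution, prompt imaging and storage in PBS. Medium, immersion time and tracing parameters will be uniform. Length density will be compared with the animal as the unit.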